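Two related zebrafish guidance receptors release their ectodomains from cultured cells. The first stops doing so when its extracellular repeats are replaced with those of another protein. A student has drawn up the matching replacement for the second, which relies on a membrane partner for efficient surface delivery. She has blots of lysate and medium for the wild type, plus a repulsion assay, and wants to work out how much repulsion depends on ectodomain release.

Roughly, output = surface receptor × activity per receptor. Lower output implicates shedding only if cleavage falls while surface delivery and binding survive. A borrowed replacement guarantees neither: the Frazzled swap that protects fly Robo1 leaves Robo3 cleavable in culture and removes detectable binding to RPTP69d, which raises its surface level.

Both conditions therefore need testing. Map this receptor's cut from deglycosylated fragment sizes, and make small changes there. Require reduced fragment/(fragment + full-length), less released ectodomain, retained ligand and partner binding, and a normal partner-driven rise in surface/total receptor.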